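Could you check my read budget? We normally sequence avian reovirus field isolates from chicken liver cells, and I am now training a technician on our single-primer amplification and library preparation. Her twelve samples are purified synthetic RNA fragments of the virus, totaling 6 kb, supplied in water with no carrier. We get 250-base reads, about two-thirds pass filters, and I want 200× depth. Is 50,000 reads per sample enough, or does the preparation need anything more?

That is enough, and you can prepare them as usual. Low viral shares arise with field isolates from cell lysates, where host RNA survives resin cleanup and amplification, often leaving only 1–5% viral reads unless rRNA is depleted first. Your samples are synthetic RNA in water, so there is no chicken rRNA to remove.

Go straight to cDNA, amplification and libraries. Even allowing for only 80% of reads being on target, you need 200 × 6,000 / (250 × 2/3 × 0.8), or 9,000 reads each. Your allocation leaves ample room for uneven pooling.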